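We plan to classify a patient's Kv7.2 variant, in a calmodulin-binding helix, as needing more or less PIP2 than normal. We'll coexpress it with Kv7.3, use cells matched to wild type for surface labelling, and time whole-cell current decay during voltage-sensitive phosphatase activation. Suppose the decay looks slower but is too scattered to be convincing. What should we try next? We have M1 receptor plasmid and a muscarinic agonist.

Most people would ask about trafficking first, but your matched surface labelling covers that. My concern is that the obvious backup repeats the central step of the first experiment, since it also takes PIP2 away and watches the response. Whatever misleads one test at a shared step can mislead the next, so you gain confidence without gaining much evidence. Two different stains can both miss yeast in a blood culture, possibly because each depends on the cells being present in a tiny sampled drop.

Your two tests each depend on current promptly following the lipid level. A variant that binds and releases PIP2 slowly might withstand both. That explanation is unproven and the evidence is narrow, but helix mutants can resist both kinds of depletion while apparently needing more PIP2. You could describe a poorly functioning channel as an unusually good binder.

Try raising PIP2 instead. Express variant and wild type with and without the kinase PIP5K, using identical channel DNA amounts and subunit ratios. Measure current density at +40 mV without normalizing it. Expect wild-type heteromers to gain roughly 1.5-fold. If the variant starts low, gains much more and catches up with wild type, classify it as having an increased PIP2 requirement, however slowly it decays. Leave the classification open if rescue is partial, and list decay and recovery half-times as separate properties.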